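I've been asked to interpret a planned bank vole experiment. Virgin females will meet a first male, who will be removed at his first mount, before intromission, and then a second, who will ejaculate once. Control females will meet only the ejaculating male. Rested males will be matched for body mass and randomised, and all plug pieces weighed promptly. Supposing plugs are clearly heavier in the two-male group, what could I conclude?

Bigger males in one group would be the standard objection, but matching and randomisation deal with that.

My next thought is whether I'd be crediting one animal with another's material. After successive ejaculations, vole plugs can unite and then split misleadingly, leaving both males' protein in the cervical piece and only part of the second plug at the rear. Individual masses are then beyond reach.

That requires two deposits, though, and our first male leaves before he can make one. Everything recovered belongs to the male who ejaculates, whether it emerges whole or in bits.

I'll sum the pieces, assign the mass to him and compare the groups as planned. Heavier plugs would support the conclusion that males leave more plug material when the female has just been with a rival.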